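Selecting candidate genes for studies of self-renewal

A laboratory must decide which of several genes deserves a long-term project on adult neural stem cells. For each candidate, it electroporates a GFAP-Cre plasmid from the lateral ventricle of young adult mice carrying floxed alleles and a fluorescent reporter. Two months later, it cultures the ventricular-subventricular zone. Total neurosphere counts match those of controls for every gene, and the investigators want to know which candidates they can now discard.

No candidate can be discarded on these counts. A knockout tests a gene's role within stem cells only if those cells undergo deletion. Adult ventricular electroporation mainly reaches the ependymal layer and essentially misses the sphere-forming lineage, probably because the route determines which cells receive DNA. Neither a GFAP promoter nor a two-month delay overcomes this. The spheres counted almost certainly retained the genes.

A valid test has five steps.

1. Combine each floxed allele with GFAP-CreERT2 and a reporter, and induce with tamoxifen. Treat controls lacking the floxed allele identically. Deeper astrocytes also recombine, which matters when interpreting a phenotype.

2. Pilot labeling in about three gene-intact mice per method, with tamoxifen induction as the positive control. If electroporation is included, section parallel animals to confirm delivery.

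3. Define a minimum sphere size before counting, and tally smaller clusters separately. Electroporated cells form clusters of 5-10 cells that are most abundant at around two weeks and are nearly gone by four. Passage apparent positives, since these clusters do not renew.

4. Calculate p, the labeled fraction of full-sized spheres. The number of mice required is the desired number of labeled spheres divided by (p × spheres per mouse). When none of N spheres is labeled, the approximate 95% upper bound is 3/N, ignoring variation among animals. Such a result calls for a different method.

5. Confirm deletion in the labeled cells, then compare labeled sphere formation and renewal between genotypes. Rank the candidates on these measurements.

The evidence for this limitation comes from few animals and a single protocol in young adults, which makes the pilot worthwhile. Rare late contributions remain possible. The conclusion should not be carried over to embryos, neonates, viral delivery or the spinal cord.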